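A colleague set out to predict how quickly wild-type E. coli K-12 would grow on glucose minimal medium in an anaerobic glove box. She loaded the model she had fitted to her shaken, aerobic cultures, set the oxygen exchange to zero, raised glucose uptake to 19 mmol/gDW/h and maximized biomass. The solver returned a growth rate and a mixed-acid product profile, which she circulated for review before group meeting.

This needs rerunning, because it retains the aerobic ATP maintenance. That fitted residual includes any ATP wrongly credited to respiration and approaches 70 mmol/gDW/h in fast growth. The anaerobic total is only about 20 and hardly changes with growth rate. Her growth prediction may consequently be a third to a half too low.

She should overwrite the growth-associated cost with roughly zero and the non-growth-associated cost with roughly 20, which already covers protein polymerization, then test sensitivity to both. Since support from other laboratories is uneven, she should compare the rerun with measured growth and secretion.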